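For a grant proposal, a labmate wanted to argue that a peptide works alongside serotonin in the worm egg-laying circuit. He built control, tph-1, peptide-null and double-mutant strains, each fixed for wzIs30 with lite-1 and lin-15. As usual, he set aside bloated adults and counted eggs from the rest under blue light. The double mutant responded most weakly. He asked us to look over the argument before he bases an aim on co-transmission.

Including all four genotypes was right, because redundancy can conceal a transmitter's contribution. The weakness is that all were wzIs30 homozygotes, some of which develop abnormal HSNs. If the double mutant is especially prone to this, miswiring could pass for co-transmission despite the matched controls. The evidence for such damage is qualitative, so he needs to look at his own animals.

Removing bloated adults does not settle the matter. That shortcut has led to the same conclusion as heterozygotes for tph-1, but when a mutation itself causes egg retention, it can discard the most affected worms.

He should generate each genotype by mating males with two transgene copies to otherwise identical hermaphrodites with none. Their YFP-positive L4 daughters carry a single copy. After a day on retinal, he should record counts, latency and nonresponders during a minute of light, alongside no-retinal controls. Every repeat needs new matings, as selfing brings homozygotes back.

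He must also examine HSN cell bodies, processes and vulval synapses in all four groups. The aim is well supported only if the double mutant's extra deficit persists with normal-looking neurons.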